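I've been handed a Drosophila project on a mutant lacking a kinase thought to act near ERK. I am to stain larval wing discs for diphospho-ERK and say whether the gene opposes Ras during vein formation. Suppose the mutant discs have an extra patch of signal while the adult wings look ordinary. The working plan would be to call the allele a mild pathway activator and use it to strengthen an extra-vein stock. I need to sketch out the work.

A local patch without the expected phenotype reminds me of worm rskn-1. Its loss adds phospho-ERK in the gonad loop and leaves oocytes normal, yet it suppresses activated Ras's small oocytes at 25 °C and enlarges those of weak mpk-1 at 20 °C. RSKN-1 may both limit ERK phosphorylation and support the pathway's effect on oocytes. Whether a fly wing would show such a reversal is something I have to test, but the patch alone can't establish a gain of function.

I'll start by fixing the output, which will be extra or missing vein in adult wings.

The main job is then to cross the allele into two backgrounds, one with mildly activated Ras and extra veins, and one with a weak allele of rolled, the fly ERK. I'll score each combination beside its single mutants. Losing an inhibitor should add veins in the first and restore them in the second. The opposite pattern would mean that the gene promotes this output.

Each worm interaction appears at just one temperature, so I'll rear all genotypes at two temperatures that suit these stocks.

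For staining, I'll mark the genotypes distinguishably, pool their discs with wild type in one antibody incubation, and mount them together with exposure set on wild type. I'll score vein primordia, intervein regions and margin separately.

I'll also choose controls by their demonstrated vein phenotypes. Being a proposed ERK phosphatase isn't enough, considering that worm labs disagree over whether lip-1 loss raises or lowers germline signaling.

Finally, if I want to say that ERK activity has changed, I'll measure phosphorylation of an ERK substrate in the disc.

Should discs and wings disagree, my vein predictions will come from the crosses. The allele goes into the extra-vein stock only if it actually enhances that phenotype.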